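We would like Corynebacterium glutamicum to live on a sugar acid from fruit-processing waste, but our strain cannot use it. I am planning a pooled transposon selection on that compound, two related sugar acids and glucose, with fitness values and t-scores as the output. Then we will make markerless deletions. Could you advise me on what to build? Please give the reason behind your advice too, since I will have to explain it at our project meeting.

Delete the top hit in frame and grow it beside wild type on the target, in replicate. Scores are relative, so a poor grower can score enormously when most mutants cannot grow.

Keep a list of all regulators with positive target scores, using fitness above 1 and t above 4 on at least one test substrate as a workable filter. If the top deletion grows poorly, add a partner that is strongly enriched on a related sugar acid but not glucose, ideally beside catabolic genes. Do so even if its deletion alone gives nothing. Compare the double, both singles and wild type for lag, rate and final density on all three acids.

The reason is that single insertions do not test combinations. In a Ralstonia strain on glutarate, the top repressor deletion barely grows, a weakly enriched repressor's deletion gives no growth, and the double grows robustly. Why both are needed is unconfirmed, although they might derepress different pathway enzymes. Whether Corynebacterium behaves similarly is not established, so let your growth curves decide. Keep an adequate single, and otherwise test the double.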